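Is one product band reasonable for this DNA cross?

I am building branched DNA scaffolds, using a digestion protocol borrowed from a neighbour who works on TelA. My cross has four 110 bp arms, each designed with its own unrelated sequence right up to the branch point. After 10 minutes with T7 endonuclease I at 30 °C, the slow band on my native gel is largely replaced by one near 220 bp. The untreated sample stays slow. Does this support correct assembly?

Yes, that is the normal result for a four-way junction with equal arms. The nuclease nicks two strands on opposite sides of the branch, releasing two duplexes that each contain two arms. Whichever pair of strands it chooses, the length is 110 + 110 = 220 bp, so all the products run together.

Your neighbour may have to read gels differently. When hyperactive TelA mutants generate junctions at perfect inverted repeats, a similarly short digest can leave predominantly one-arm fragments, as if every strand had been severed. This can persist when only the repeat's centre is made asymmetric. Your arms differ along their whole length, which makes your cross an ordinary asymmetric junction. You have no reason to expect a dominant 110 bp band or to alter the digest.

Record the product size against your duplex ladder, keep the untreated lane in the figure to show that conversion requires nuclease, and carry on with the scaffold. This gel cannot tell you which cleavage axis was preferred, but your assembly check does not need that information.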